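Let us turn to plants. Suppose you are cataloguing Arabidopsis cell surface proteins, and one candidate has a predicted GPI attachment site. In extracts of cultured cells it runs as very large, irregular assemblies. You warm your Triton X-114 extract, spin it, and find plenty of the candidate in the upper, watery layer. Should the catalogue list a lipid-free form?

Not yet, because those assemblies may hide the lipid. Unfold the whole extract in 3 M guanidine hydrochloride for 45 minutes first. Dilute about sixfold with Triton X-114 buffer, but hold back your anchor-cleaving enzyme, PIPLC, since half-molar guanidine can still silence it. Warm, spin, discard the watery layer, and dilute the detergent layer twelvefold. Now digest, separate again, and look for loss from detergent against an undigested sample. This approach rests on limited work outside plants, so confirm that a known anchored protein shifts in your extract.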